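Anyone sequencing sugar chains would expect an enzyme that removes terminal galactose to reveal which chains end in it. In zebrafish eggs, however, some chains end in one galactose attached to another. This cap resists the usual bovine enzyme, so those chains are scored as negative while ordinary controls digest perfectly.

Embryologists meet a similar difficulty when counting the bridges between germ cells in fetal mouse ovaries. Their usual marker, TEX14, arrives gradually after a bridge forms. Young bridges go uncounted, and connections seem to multiply with age. In both cases, the total includes only those forms that present what the reagent needs.

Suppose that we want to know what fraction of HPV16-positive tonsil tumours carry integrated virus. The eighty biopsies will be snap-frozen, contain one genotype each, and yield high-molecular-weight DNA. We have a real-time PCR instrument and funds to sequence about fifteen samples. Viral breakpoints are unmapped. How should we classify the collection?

The thing to be counted has many forms, since the viral circle can open at many positions, and any narrow test will count only some. The customary short E2 amplicon resembles the enzyme or the stain, while a break outside it resembles the capped chain or young bridge. We should therefore suspect that it would underestimate integration. Bridges can be rescued by one earlier marker, but no one short site catches every break.

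A copy ratio falls only when a break or deletion interrupts the amplicon. Tile E1 through L1, late genes included, with five amplicons of 1–2 kb, each with its own standard curve. Compare each with an E6/E7 reference of similar length, and take the smallest ratio. The cervical cutoffs are above 0.9 for presumed episomal, below 0.1 for integrated, and mixed in between. Treat these as provisional in tonsil, and spend the sequencing money on both positive and negative calls, checking that junctions fall within depleted tiles.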